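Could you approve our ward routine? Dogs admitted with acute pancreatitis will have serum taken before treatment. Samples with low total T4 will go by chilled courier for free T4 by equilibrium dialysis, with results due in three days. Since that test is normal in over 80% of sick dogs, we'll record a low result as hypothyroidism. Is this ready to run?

Your reassurance comes from all patients, but you'll test only those who have failed a related test. That removes the easiest cases, so false alarms can be much commoner among the rest.

Here the easy cases are dogs with normal total T4, whose free T4 is almost always normal. Counting them flatters the test, and you could give euthyroid dogs a lifelong diagnosis.

Among sick euthyroid dogs with low total T4, allow for normal dialysis results in anywhere from 41% to 97%. Laboratories' findings are mixed, for reasons not established, so ask yours for its figure in this subgroup with its current kit. Then change the recording rule before you start. Low total and free T4 during illness don't establish hypothyroidism, so enter "thyroid status unresolved" and repeat both after recovery, two to four weeks after discharge.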